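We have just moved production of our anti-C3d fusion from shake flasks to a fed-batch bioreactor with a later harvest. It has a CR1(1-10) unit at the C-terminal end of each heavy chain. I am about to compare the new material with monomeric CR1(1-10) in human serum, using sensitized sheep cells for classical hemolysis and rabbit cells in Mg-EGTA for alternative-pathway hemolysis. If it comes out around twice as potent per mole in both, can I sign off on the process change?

Signing off on that result could approve material that has lost its bivalency. Twofold is normal for the classical test, but an intact molecule of your format should be roughly 6- to 12-fold more potent than monomer in the alternative pathway. The likely, though inferred, reason is that linked CR1 units can hold adjacent C3b molecules at once. Free fragments clipped from the antibody can still inhibit, but they lose that advantage.

For each cell type, run both proteins on one plate with matched serum and complete curves. Divide the monomer's IC50 by the fusion's, using moles of whole protein. Provisionally accept 4-15 with rabbit cells and 1-3 with sheep cells. These are judgment calls, so include verified flask material and derive your own limits from repeated runs of good lots.

If the rabbit-cell ratio is only 1-3, look for clipping on a gel, even if the sheep-cell ratio passes. If both are low, check for overestimated concentration or inactivation. If either exceeds its range, check the reference, concentration and aggregation.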